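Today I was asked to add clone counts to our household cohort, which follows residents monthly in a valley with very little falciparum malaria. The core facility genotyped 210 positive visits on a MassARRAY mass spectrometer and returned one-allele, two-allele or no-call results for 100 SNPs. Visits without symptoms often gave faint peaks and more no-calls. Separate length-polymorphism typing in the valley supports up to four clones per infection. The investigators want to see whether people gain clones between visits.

These spectra end up as categorical calls, so I can use THE REAL McCOIL, but I must choose maxCOI deliberately. At low transmission, a generous cap can give entirely homozygous samples very high counts, especially with many missing or minor-allele calls. A faint sample could then look like someone gaining clones. I will set maxCOI to 4 and M0, the starting value, to 2. Since this behaviour is known from simulations, I will vary both and inspect each visit. Homozygous jumps are artifacts, while capped samples with heterozygosity supporting more clones justify raising the limit.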